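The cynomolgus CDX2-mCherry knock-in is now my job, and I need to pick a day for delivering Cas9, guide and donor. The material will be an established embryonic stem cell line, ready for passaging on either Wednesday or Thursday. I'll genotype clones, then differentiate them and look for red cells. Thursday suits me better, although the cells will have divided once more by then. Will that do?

An extra division matters when injecting cynomolgus embryos, where going from the zygote to two cells greatly reduces the share that carry a visible reporter. My material is an established line. Its cells cycle out of step with one another, and another day in the dish doesn't take them through any cleavage stage. There is no embryo to injure or to score as a mosaic, either. I'll transfect on Thursday with our normal protocol and pick clones as usual.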